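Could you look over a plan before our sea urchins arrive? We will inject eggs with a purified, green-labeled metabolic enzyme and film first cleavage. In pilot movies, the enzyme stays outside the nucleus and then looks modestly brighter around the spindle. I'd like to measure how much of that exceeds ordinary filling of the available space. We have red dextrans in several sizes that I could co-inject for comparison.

Settle the polymer before the size. In C. elegans embryos, dextrans of different sizes collect in the spindle region, whereas polyethylene glycol (PEG) does not. If that happens in urchins, dividing by dextran could hide your modest signal. The evidence is narrow and may not carry over to fully open mitosis, so test it.

Start with red, nonreactive PEG alone. Require exclusion from intact nuclei, followed by a spindle-to-cytoplasm plateau near one that matches free GFP in separate eggs. If it passes, co-inject it and divide the enzyme's spindle-to-cytoplasm ratio by PEG's during that plateau.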